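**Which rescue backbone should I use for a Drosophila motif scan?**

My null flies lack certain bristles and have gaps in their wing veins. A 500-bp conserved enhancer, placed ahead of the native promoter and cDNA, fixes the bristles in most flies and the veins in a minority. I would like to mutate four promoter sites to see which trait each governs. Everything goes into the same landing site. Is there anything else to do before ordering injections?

**Best answer:** Make a version with several kilobases of genomic DNA centred on that enhancer before you make the four mutants. Your weak vein rescue suggests that the present construct has little to spare. A site that mainly serves bristles could contribute just enough in the wing that mutating it wipes out both traits. You would call it essential for veins when a longer enhancer might manage without it. A shared landing site controls position effects, but cannot correct this.

Cross both intact versions into the null background. Calculate the percentage of transgenic flies with normal bristles and, separately, the percentage with normal veins. Put your mutations into whichever version best matches wild type on both counts. Should one still eliminate both traits, try a larger fragment, and edit the chromosomal site before declaring it indispensable.

I am extrapolating from the Lotus NIN gene, where it remains unclear whether flanks add binding sites or better spacing. Your enhancer may behave differently, and one extra fly line lets you check whether the flanks improve rescue.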